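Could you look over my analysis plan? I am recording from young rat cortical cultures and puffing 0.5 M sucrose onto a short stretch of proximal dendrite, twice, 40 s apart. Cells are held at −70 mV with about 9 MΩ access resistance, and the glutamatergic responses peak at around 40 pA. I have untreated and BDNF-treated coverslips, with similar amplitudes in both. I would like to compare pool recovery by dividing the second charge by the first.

Your plan is suitable. Paired sucrose responses can mislead when currents reach the nanoamp range, because sucrose can raise access resistance and so take driving force away from the second response. Your peaks are only 40 pA, however. The voltage error is 40 pA × 9 MΩ, or 0.36 mV, and even doubled resistance would make it only about 1% of your 70 mV driving force. You need no correction.

Apply your usual recording quality criteria. For each response, subtract the steady-state current reached late in the puff and integrate the transient over the same window. Divide the second charge by the first for each cell, then compare treatments, accounting for cells that came from the same culture. Keep the puffer fixed between applications so that both reach the same synapses.

Describe the result as recovery of sucrose-evoked charge at 40 s. To call it the fraction refilled, you would also need to show that the puff empties the local pool and that the receptors have recovered from desensitization.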